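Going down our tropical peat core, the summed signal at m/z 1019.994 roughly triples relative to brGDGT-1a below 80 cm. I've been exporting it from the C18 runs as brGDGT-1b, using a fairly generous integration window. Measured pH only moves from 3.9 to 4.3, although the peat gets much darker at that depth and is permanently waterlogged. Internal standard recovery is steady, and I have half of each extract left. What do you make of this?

My best bet is that your window includes brGMGT-1a. It has the same formula as brGDGT-1b, so both appear at m/z 1019.994 and no amount of mass resolution will separate them. BrGMGTs can be abundant in tropical peat and tend to increase in the permanently waterlogged, anoxic layers, which fits your change at 80 cm.

A real increase in 1b comes second. Your pH shift is small for a tripling, but a different bacterial community at depth could contribute, especially if 1b starts very low. Also check 1a against the internal standard, since a falling denominator would raise the ratio too.

I'd work through it in this order:

1. Overlay shallow and deep chromatograms at 5 ppm across the whole run. Locate 1b using an extract rich in it, such as a neutral or alkaline soil. A second peak or shoulder growing below 80 cm points to a brGMGT, and if it is resolved, you may only need to reintegrate. Look first in the minute after brGDGT-1a, including its tail, where brGMGT-1a can elute on C18 as a double peak, presumably of isomers. Position and splitting may differ with your gradient and peat, so confirm each peak by MS/MS.

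2. Compare MS/MS spectra across the signal, reinjecting one shallow and one deep sample if necessary. BrGDGT-1b gives large fragments from losing one alkyl chain. These are weak or absent in brGMGTs because the chains are linked. Use an isolation width of about 1 m/z to exclude 1a.

3. If it remains ambiguous, run about a tenth of the remaining extract from three shallow and three deep samples in normal phase, on two UHPLC silica columns with hexane/isopropanol. The brGMGTs elute well after 1b, so keep recording m/z 1020 to the end.

If the extra signal is brGMGT, sum its confirmed peaks, report it separately and recalculate everything containing 1b. Inflated 1b lowers CBT and raises reconstructed pH, while MBT′5Me will barely move if it is already near one. If it really is all 1b, see whether 1c rises too, and consider production at depth before reading it as a past pH change. Until then, label the exported values as a combined signal.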